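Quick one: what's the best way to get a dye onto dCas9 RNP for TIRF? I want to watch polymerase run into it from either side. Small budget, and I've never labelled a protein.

Label the RNA and leave the protein alone. Buy a dye-labelled tracrRNA, such as IDT's ATTO 550 version, and pair it with an ordinary crRNA. One tube serves every target, and the spacer's 5' end stays untouched. That matters because an unpaired tail there can let more polymerase through from the PAM-distal side, probably by helping the guide peel off the DNA.

Mix the RNAs at 1 µM each in duplex buffer, heat to 95 °C for five minutes and cool slowly. Incubate 100 nM duplex with a slight excess of dCas9 for ten minutes at room temperature in buffer containing 5 mM magnesium. Add about 1 nM RNP to DNA tethered on a PEG-passivated surface, then wash. Image with a 532 or 561 nm laser, using Trolox and an RNase-free oxygen scavenger.

If you already make sgRNA, a cheap alternative is to extend its 3' end and anneal a dye-labelled DNA oligo there. If you need to follow the protein itself, SNAP-tagged or Halo-tagged dCas9 needs only incubation with dye and a desalting step.

Make two templates with the same target flipped, and check in a bulk run-off that labelled and unlabelled RNP block equally well. Record a movie without NTPs too, so you can tell bleaching from eviction.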